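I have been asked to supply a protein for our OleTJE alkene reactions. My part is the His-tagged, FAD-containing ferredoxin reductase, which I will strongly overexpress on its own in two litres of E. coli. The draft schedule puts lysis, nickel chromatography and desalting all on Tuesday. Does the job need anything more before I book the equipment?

I should purify straight after lysis, as scheduled. An extra step is worthwhile when the overexpressed protein is OleTJE itself, since E. coli supplies heme to only about half of it. That lysate gets 16 hours with 0.02 mg hemin per mg total protein before purification, bringing loading to around three quarters. My protein, though, is a flavin-containing reductase with no heme pocket. Hemin has nothing to fill, and sharing a reaction with a P450 later does not change that. I will book the equipment for Tuesday.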